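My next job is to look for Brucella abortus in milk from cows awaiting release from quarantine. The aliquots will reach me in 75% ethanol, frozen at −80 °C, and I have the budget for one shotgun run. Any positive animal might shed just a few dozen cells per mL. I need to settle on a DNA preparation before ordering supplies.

Most people would reach for total extraction, reasoning that alcohol makes every cell leaky and that digesting host DNA would wipe out the bacteria too. That could spend my only run on cow. And the premise doesn't hold up as a reason to skip digestion: sequencing still finds B. abortus at these levels in ethanol-stored cow's milk after HostZERO.

I can't promise the tenfold to thousandfold enrichment that raw milk gives, since the matching sequencing comparison is missing for stored milk. But I need detection, and that much is established.

So I'll keep everything properly contained until inactivated, spin down 1 mL's worth of original milk at 16,000 × g, and resuspend in 200 µL of PBS. Then I'll follow the kit, with the mill precooled and set to 50 Hz for 3 minutes.

I need library slots for negative milk and reagent blanks, because people who use these kits find that contaminating DNA can look like a Pseudomonadaceae increase. I'm ordering HostZERO and depleting every quarantine sample.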